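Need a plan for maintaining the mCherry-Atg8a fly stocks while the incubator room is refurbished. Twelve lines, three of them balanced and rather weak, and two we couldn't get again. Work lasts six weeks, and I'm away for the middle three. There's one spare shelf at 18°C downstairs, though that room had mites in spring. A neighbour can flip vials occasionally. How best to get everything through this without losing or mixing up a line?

Use the 18°C shelf, but keep a second copy of every line in a mite-free room elsewhere. At 18°C a generation takes about 19 days and healthy stocks manage four weeks between flips, so your absence is workable. Send the two irreplaceable lines to another fly lab as well.

Start expanding now, aiming for two vials per line in each location and three or four for the precious and weak ones. Weak balanced stocks often struggle at 18°C, so keep their main copies at about 22°C if you can find a stable spot, with plenty of adults and a little yeast.

Before moving, inspect old vials downstairs under a microscope, and clean the shelf with 70% ethanol. Use tight, dense plugs and stand your trays on mite paper or in a soapy water moat. If you find live mites, a stable office cupboard is the better home.

Flip about five days before leaving, confirm there are larvae, and keep the old vials. Ask your neighbour for one flip midway, particularly of the warmer copies, plus a check for dry food. Leave prelabelled vials, colour coded by line, and have them open one line at a time.

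On your return, check balancer markers and mCherry fluorescence. Quarantine the downstairs copies for two generations before they enter the refurbished room.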